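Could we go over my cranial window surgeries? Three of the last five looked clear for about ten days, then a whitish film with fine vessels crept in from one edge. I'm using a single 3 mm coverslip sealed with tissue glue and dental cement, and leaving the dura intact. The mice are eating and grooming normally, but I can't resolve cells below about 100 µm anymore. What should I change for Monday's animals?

This sounds like dural thickening and tissue regrowth, possibly with new bone, in the gap under a single coverslip. The main change I'd make is a glass plug that fills that gap.

1. Bond one or two 3 mm #1 coverslips to a 4 or 5 mm one with UV optical adhesive. Make them beforehand and cure fully. Two inner layers suit thicker skulls.
2. Match the craniotomy closely to the plug and thin the surrounding rim so the top glass sits flat. Hold it gently against the dura while cementing, without blanching vessels.
3. Drill in short bursts with frequent cool saline, because heat and dural injury encourage regrowth. Keep leaving the dura intact.
4. Remove bone chips, stop all bleeding with saline-soaked gelatin sponge, and keep glue off the dura.
5. If your protocol allows, give dexamethasone at about 2 mg/kg before surgery, and agree the accompanying analgesia with your vet.

Infection is less likely in healthy mice with a vascularized film, but pus or rapid clouding needs a vet's attention. Check the affected edges for loose cement too.

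For the existing three, image the film's edge. Bone shows small cell cavities, while thickened dura looks fibrous. Neither is likely to clear now, so consider an approved window replacement for valuable animals.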